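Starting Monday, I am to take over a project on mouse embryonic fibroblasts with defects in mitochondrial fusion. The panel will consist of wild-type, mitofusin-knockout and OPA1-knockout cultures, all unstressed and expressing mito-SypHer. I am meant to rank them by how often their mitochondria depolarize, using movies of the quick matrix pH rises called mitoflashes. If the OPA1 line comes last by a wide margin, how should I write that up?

I could only call it last in visible flashes. In unstressed mouse embryonic fibroblasts, flashes track depolarizations in wild-type and mitofusin-null cells. OPA1-null cells depolarize about as often as wild type while scarcely flashing, so my ranking would mix two different things. The picture isn't uniform across labs, and I want to see how our OPA1 line behaves beside its control.

I will add the potential dye TMRM at 20 nM and capture both channels at 37°C, roughly every second. I must choose events from TMRM before looking at pH, or I will overlook the ones without flashes. I will start with a few dozen sudden, reversible dips per line, clear of noise and focus drift. Then I will ask whether SypHer rises at each spot, initially within a frame.

If nearly all dips have flashes in both lines, I can keep the original ranking method. Otherwise, I will rank the whole panel by TMRM depolarizations per cell per minute and list the fraction with a flash next to each rate.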